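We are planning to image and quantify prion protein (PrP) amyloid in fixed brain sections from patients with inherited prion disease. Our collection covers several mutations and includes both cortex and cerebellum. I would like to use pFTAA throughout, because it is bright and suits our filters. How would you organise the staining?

Pilot each mutation and region separately. Although pFTAA labels A117V cortical plaques, limited observations show that it can miss F198S cerebellar cores and illuminate a border of probable amyloid-β (Aβ). Even in tau-free tissue, its signal need not be PrP.

Stain consecutive sections with pFTAA, thioflavin S, mid-region PrP antibody and Aβ antibody, including a pFTAA-positive control. Find cores by thioflavin S and PrP together, then score centres and borders separately. Adopt pFTAA wherever it reproduces those cores. Elsewhere, use thioflavin S. With either dye, check every patient for Aβ borders and exclude them.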